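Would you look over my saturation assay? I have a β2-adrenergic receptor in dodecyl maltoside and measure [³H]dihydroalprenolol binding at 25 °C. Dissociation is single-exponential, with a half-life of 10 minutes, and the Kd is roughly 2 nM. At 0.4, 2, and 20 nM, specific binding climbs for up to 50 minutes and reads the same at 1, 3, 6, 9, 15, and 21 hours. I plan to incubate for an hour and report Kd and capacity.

Your one-hour incubation is appropriate. Timing by dissociation half-lives fails when a solubilized receptor binds extra ligand early and then slowly settles to a lower level, apparently by shifting to weaker affinity. Your binding rises and stays put through 21 hours at concentrations below, near, and above Kd, so you can proceed in the standard way.

1. Keep the incubation at 60 minutes and 25 °C. Five half-lives is 50 minutes, which brings a simple binding reaction to about 97% of equilibrium even at very low ligand concentrations. An hour brings it above 98%.

2. Prepare ten to twelve concentrations, spaced logarithmically from about 0.1 to 40 nM, in triplicate. Use the same buffer and detergent concentration as before.

3. Include matching tubes containing 10 µM propranolol to define nonspecific binding at each concentration.

4. Use little enough receptor that less than about 10% of the added radioligand is bound. Count a portion of every ligand dilution to establish its actual concentration.

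5. Separate bound from free ligand quickly, in the cold, and with the same timing for every tube. With your dissociation rate, a slow separation at room temperature would lose signal.

6. Subtract nonspecific binding and convert counts to moles using the counting efficiency and specific activity. Fit B = Bmax·L/(Kd + L) by nonlinear regression, where L is the free radioligand concentration, and inspect the residuals for systematic departures.

7. Repeat with independent extracts. Report Kd and Bmax per milligram of protein with their uncertainties, and state the radioligand, detergent, temperature, and incubation time.

An overnight incubation would give you the same answer later, and your data call for no additional kinetic terms in the fit.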